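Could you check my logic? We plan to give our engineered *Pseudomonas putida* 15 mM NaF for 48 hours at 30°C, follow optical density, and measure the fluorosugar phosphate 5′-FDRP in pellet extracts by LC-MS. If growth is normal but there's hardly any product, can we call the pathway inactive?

You would be judging a whole culture from the portion you keep. Whenever recovery depends on a property of the target, whatever lacks that property goes uncounted. Antibody purification of an HIV surface protein, for instance, can underrepresent molecules missing sugars, possibly because they fold badly and escape capture.

Your centrifuge selects by location, so a strain that releases its product would look like one that makes none.

In fluoride-fed *P. putida*, 5′-FDRP does end up mostly in the medium, despite its charge. Fluoride can damage membranes while growth looks normal, although nobody knows whether this product leaks or is exported. Assay medium, wash and pellet before feeding and at 2, 24 and 48 hours. Calibrate in medium for submicromolar concentrations, and judge the pathway by the summed amounts.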